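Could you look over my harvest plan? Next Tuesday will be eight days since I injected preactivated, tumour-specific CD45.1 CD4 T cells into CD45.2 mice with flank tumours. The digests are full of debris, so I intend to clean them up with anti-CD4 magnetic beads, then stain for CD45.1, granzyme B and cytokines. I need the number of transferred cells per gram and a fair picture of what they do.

Drop the CD4 beads. By day eight, a large share of your donors may lack CD4 and would leave in the flow-through. That subset tends to be richer in granzymes, better at killing and poorer at making IFN-γ and TNF-α together. You would recover too few cells, and they would look too polyfunctional and too weakly cytotoxic. No later analysis could repair that.

Filter the digest and add a viability dye and counting beads. Select live singlets and then everything positive for CD45.1, placing the threshold with a tumour from an uninjected mouse. Calculate cells per gram from this whole population.

Next, separate donors by CD4, taking the proportions from an unstimulated well because restimulation can lower the signal. Give granzyme and peptide-induced cytokine results for the total and for each subset. Confirm that the negatives carry TCRβ and lack CD8, B-cell, NK, myeloid and erythroid markers, and compare them with your record of input purity.

The evidence for this is limited to one transgenic model, so let your own samples establish how large the subset is.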